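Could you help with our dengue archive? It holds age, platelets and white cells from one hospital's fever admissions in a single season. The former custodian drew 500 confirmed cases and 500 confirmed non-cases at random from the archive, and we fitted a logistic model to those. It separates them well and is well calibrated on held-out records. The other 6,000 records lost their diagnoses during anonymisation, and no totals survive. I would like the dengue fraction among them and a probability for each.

Most people would first try expectation-maximisation (EM) on the model's predictions, and here that is the right choice.

EM goes wrong when a model moves to patients whose cases or non-cases have different predictor distributions, perhaps through another analyser, referral pattern or season. It can mistake those differences for a change in prevalence, which then has to be measured with confirmed local diagnoses. Your training records, though, were drawn at random within each diagnosis from the very archive you want to describe. Apart from sampling noise, only the proportion of cases differs.

Here is the plan.

1. Calculate the prediction p for all 6,000 records, with the same preprocessing used in training. Your training prevalence is t = 0.5.

2. Start the unknown prevalence π at 0.5.

3. For every record, calculate q from logit(q) = logit(p) + logit(π) − logit(t), where logit(x) = ln[x/(1 − x)]. The last term is zero for your balanced sample.

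4. Replace π with the mean of q. Repeat steps 3 and 4 until π changes by less than 0.000001.

5. Report the final π as the dengue fraction and the final q values as the individual probabilities. Do not substitute the mean of the original predictions, which is pulled towards your artificial 50%.

6. Obtain an interval by bootstrapping. Resample training cases and non-cases separately, refit the model, resample the unlabelled records and rerun EM. Repeat 1,000 times and take the 2.5th and 97.5th percentiles. This is informative here because there is no site difference for the interval to overlook.

7. Include your held-out calibration plot in the report, since EM relies on calibrated starting probabilities.

You need no new diagnostic testing for this question. The estimate applies to those remaining records from that hospital and season.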